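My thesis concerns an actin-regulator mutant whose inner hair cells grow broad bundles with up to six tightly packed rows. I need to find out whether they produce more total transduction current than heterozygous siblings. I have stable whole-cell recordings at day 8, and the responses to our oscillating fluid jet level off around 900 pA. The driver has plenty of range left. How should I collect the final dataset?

These currents arise when fluid deflects the bundle, tensioning tip links and opening channels. You record only the channels that the movement recruits. A packed bundle may move poorly, so your plateau could leave some rows understimulated. Using the driver's remaining range risks separating the rows and destroying transduction. Either error could conceal a real increase, so keep the oscillation safe and add an excitatory offset.

1. Build a sweep containing two identical sinusoidal bursts with a sustained push toward the tallest row between them. Reasonable starting values are five cycles at 50 Hz, a 100 ms push and several seconds of recovery.
2. Use a few preliminary cells to choose whether the second burst follows the push or rides on it. Apply that timing to all animals. If it rides on the offset, verify that the negative half-cycle still shuts the channels.
3. Watch each bundle as you increase the oscillation. Stop at the plateau, or sooner if you approach a drive that separated rows in preliminary cells.
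4. Leave that amplitude fixed. Introduce the push at roughly 25% of the sinusoid's peak drive and enlarge it carefully until the second response grows no further. The bundle must stay cohesive.
5. Average the peak-to-peak currents within each burst to obtain I1 and I2, then compare R = I2/I1 between genotypes. Above one suggests that oscillation alone missed current. Near one, with flat peaks, supports saturation. Below one points to adaptation, rundown or injury.
6. Interleave sweeps without the push to test whether repetition explains any gain.
7. End by repeating a weak stimulus, and exclude everything after row separation or persistent current loss.
8. Report I1, I2 and R. Use the largest reproducible current as your maximum, labeling unsaturated cells as lower bounds.

The evidence is confined to immature cells of one mutant, so let your own ratios establish the gain. A larger current would fit with functional extra rows, but would neither locate the channels nor prove that you reached them all.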